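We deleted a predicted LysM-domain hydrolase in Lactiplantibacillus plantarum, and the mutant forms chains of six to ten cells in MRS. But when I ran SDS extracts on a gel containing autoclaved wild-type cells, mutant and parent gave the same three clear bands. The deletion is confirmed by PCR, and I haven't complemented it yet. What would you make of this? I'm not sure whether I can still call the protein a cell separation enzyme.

It could well be a cell separation enzyme, and the unchanged zymogram is weak evidence against that. For now, I'd call it a putative hydrolase whose deletion impairs cell separation.

Most likely it doesn't refold after SDS, or is too scarce to see. It could also be hidden under a band from an abundant autolysin such as Acm2, or need different conditions. Try a concentrated LiCl extract of exponential cells, with renaturation at pH 5, 6 and 7. Wild-type walls may also be too cross-linked for a weak enzyme to clear. If you can get a less cross-linked derivative of your strain, such as a class A penicillin-binding protein mutant, compare gels cast with its cells and the parent's, though this may not help in L. plantarum. The other real possibility is that the chaining comes from a polar effect or second mutation.

Complementation is the best way to settle this. Compare the wild-type gene, a version with the predicted catalytic residue mutated, and empty vector, ideally using the native promoter. Rescue by only the wild type ties separation to catalysis, provided both proteins are made. Rescue by both suggests a noncatalytic role. If neither works, check expression and downstream transcription, then make an independent deletion.

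Count a few hundred cells per strain at matched growth phase, with identical handling, since vortexing breaks chains. A membrane stain will show whether the septa are complete, as you'd expect for a separation defect.

For direct evidence, add purified protein to washed mutant chains and look for shortening. If it won't purify in active form, septal localisation would be useful support.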